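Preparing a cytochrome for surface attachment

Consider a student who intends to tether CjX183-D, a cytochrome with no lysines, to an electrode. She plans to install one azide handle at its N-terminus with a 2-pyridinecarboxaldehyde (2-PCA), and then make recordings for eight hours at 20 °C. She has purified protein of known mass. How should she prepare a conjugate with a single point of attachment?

The natural first move is to react, dialyze and assume one handle per molecule. On CjX183-D, however, 2-PCAs leave two labels on something like a quarter to two-thirds of the dialyzed protein. The second label's location is unresolved.

She should instead compare reagents on small aliquots, including an oxazoline and 2-ethynylbenzaldehyde, both of which label this cytochrome only once. Each reaction uses 50 µM protein and 100 equivalents of reagent for 23 hours at pH 7.5 and 37 °C. She counts labels by intact mass spectrometry before and after a 24-hour dialysis at 4 °C, including any adducts 18 Da above a dehydrated product. She counts once more after eight hours of dialysis at 20 °C.

"So will switching definitely give me what I need?" the student asks.

No, because a single addition does not guarantee that her azide version will attach in good yield or stay on. She should choose the reagent that leaves no extras after cold dialysis and the most single handle at eight hours, mapping its position if orientation is critical.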